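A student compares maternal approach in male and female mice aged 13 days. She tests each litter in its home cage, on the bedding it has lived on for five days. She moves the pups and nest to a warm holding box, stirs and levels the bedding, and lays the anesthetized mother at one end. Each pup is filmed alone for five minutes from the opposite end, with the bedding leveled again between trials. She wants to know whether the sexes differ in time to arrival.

**Question 1. When can the test floor distort this measurement, and does that apply here?**

Trouble arises on entirely clean bedding, where most pups this age may freeze even though their mother is present. Unfamiliarity probably suppresses movement, and latencies then crowd the cutoff. In a washed cage, the remedy is to mix 30 cc of soiled home bedding with 100 cc of clean corncob. These pups, however, are walking on their own used bedding. The whole floor already smells familiar, so she has nothing to add and can proceed as planned.

**Question 2. How should she run and score the trials?**

She should position the mother the same way each time, keep her and the waiting pups warm, and use the same starting point and duration throughout. Balancing the order of males and females prevents waiting time from favoring either sex. On the overhead video, she should outline one zone along the mother's belly and another along her back. For each pup, she records whether it entered either zone, how long that took, its combined time in both and its mean distance to the nearer one. She scores immobility separately, as in any approach test.

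**Question 3. How should she compare the sexes and interpret the outcome?**

She should use an ordinary time-to-event analysis, such as Cox regression with sex as the predictor. A pup that has not arrived by 300 seconds stays in the data as censored, because it might have arrived later. She should include several pups per litter and account for litter, for example with a random effect. She can then report the estimate and its confidence interval as a comparison of maternal approach in familiar surroundings, alongside the zone and immobility measures.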